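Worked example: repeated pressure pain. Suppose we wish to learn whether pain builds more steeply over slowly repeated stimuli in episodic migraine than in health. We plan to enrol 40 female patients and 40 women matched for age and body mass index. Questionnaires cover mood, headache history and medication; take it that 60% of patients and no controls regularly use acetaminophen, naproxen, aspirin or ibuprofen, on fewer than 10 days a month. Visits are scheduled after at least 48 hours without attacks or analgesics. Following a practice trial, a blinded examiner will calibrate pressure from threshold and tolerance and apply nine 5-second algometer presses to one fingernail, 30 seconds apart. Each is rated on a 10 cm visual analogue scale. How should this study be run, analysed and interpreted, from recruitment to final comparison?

The quantity of interest is each woman's rise in pain across the nine presses. Because only patients regularly take analgesics, a drug effect could masquerade as migraine, but it would have to persist for two days and alter that slope. Acetaminophen, ibuprofen and aspirin are essentially cleared by then, and aspirin's lasting platelet effect has little bearing on fingernail pain. Roughly a tenth of naproxen may remain, which would, if anything, slightly blunt pain. Use on fewer than 10 days a month is also below medication overuse thresholds. An appreciable artefact is therefore unlikely.

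Calibration could matter if patients receive lower pressures or start near the top of the scale. However, individual calibration aims at comparable, moderate starting pain, and checking pressures and first ratings will reveal any important imbalance.

The study can proceed as planned. Recruit patients by standard diagnostic criteria and matched controls without a headache disorder, excluding other chronic pain and recording preventive medication and menstrual phase. Confirm the 48-hour interval, then standardise the finger, loading rate and instructions, concealing earlier ratings. Fit a mixed model with group, press number and their interaction, allowing individual intercepts and slopes. Report the interaction with its confidence interval, supported by the ninth-minus-first difference. Adjustment for pressure and mood, and comparison of analgesic users with non-users, are secondary checks. A steeper patient slope would indicate greater sensitisation to slowly repeated pressure between attacks in women with episodic migraine, without establishing its neural site or causal direction.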